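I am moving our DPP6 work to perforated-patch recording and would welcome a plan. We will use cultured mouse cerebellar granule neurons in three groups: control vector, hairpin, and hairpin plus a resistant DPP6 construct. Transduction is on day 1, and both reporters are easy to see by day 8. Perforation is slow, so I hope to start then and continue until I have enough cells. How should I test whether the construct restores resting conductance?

Starting on day 8 could make the hairpin look inactive and leave almost nothing to rescue. At 8–10 days these neurons are still changing electrically, however you gain access to them. They settle at about two weeks, when knockdown changes conductance much more. Neither same-day controls nor dividing by capacitance can recover an effect that has not developed.

1. Book days 14–18, counted from plating. Arrange feeding and spare coverslips so that healthy cells last that long. Because perforation is slow, add preparations to reach your numbers instead of starting earlier.

2. Confirm maturity in controls. Without sodium channel blockers, current steps should evoke strong repetitive firing. Resting potential and input resistance should no longer trend across days.

3. If your culture protocol is unfamiliar, pilot control and hairpin cells at about days 10, 14 and 18, then fix the window. This check is worthwhile because the timing evidence is limited. The size of the early shortfall is unknown, and longer hairpin exposure may contribute alongside maturation.

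4. Interleave all three groups within each session. Once access is stable, apply small steps near rest and calculate G = ΔI/ΔV. Record capacitance, resting potential and threshold current too.

5. Check the phenotype. Knockdown should depolarise cells, raise input resistance and lower threshold current without changing capacitance. Some conductance will remain, so estimate that floor from your own cells. Any further effective hairpins may tie near it.

6. Check specificity. The control-minus-knockdown current should rectify outwardly and reverse near the potassium equilibrium potential. Knockdown should remove sensitivity to pH 6.0, zinc or muscarine, as expected for loss of a TASK-3-like current. Judge acid block by conductance, because low pH also blocks sodium channels and confounds firing threshold.

7. Assess rescue within the same window. The resistant construct should return conductance and resting potential towards control values.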